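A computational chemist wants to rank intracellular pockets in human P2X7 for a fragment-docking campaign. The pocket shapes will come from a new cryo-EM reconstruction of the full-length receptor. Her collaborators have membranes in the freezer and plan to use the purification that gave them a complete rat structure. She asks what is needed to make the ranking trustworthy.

Pocket rankings depend on coordinates, coordinates on density, and density on particles sharing an ordered structure. Given the rat recipe's 8 mM cholesteryl hemisuccinate (CHS), human P2X7 keeps its extracellular and transmembrane density, but the cytoplasmic region containing her pockets weakens or disappears.

The collaborators should therefore solubilize with about 17 mM CHS in 40 mM dodecyl maltoside, leaving later buffers unchanged. Because that amount has not been optimized, they should check the proportion of complete particles by early 3D classification. She should dock only where the pocket walls are resolved.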